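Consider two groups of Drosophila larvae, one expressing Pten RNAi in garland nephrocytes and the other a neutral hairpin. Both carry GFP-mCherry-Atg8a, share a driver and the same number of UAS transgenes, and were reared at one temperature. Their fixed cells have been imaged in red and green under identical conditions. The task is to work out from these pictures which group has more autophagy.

Fluorescence reflects reporter made minus reporter destroyed. Here, autophagy apparently destroys it too rapidly for large labeled vesicles to accumulate, while mCherry lingers unpredictably, so spot counts and color ratios mislead. Given equal production and cell size, more autophagy should leave less GFP.

Hence, measure background-subtracted mean GFP over whole cells, average per larva, and compute:

Relative GFP = larval mean / mean of control larvae.

Values below one imply more autophagy. Rapid destruction is inferred and laboratories report mixed outcomes, so confirm that Tor knockdown lowers your values and Atg5 knockdown raises them.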